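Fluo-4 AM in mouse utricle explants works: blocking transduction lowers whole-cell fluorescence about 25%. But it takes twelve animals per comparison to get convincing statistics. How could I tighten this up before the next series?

The biggest gain is probably from making each utricle its own control, if you aren't already. Fluo-4 brightness varies with loading, which can easily swamp a 25% change. Record a stable five-minute baseline, perfuse the blocker, wash out if it's reversible, and express each cell relative to its own baseline. Give the other ear vehicle on the same schedule to measure bleaching and dye loss.

Next, standardize what you measure. Whole-cell ROIs may shrink your effect, because organelles beneath the cuticular plate appear to trap dye that stays bright when transduction stops. That applies to chick cochlea, so check your utricles by reslicing existing stacks, if you have them. If apical puncta persist after block, measure only the lower half of the soma in every group, and score bundles separately if there's enough signal.

Use the same region each time, since striolar and extrastriolar cells differ, subtract background, and take z-stacks through the whole cell so drift doesn't mimic dimming. Keep age, temperature and loading fixed, allow 20 to 30 minutes for de-esterification, and perfuse gently throughout, because changes in flow deflect bundles.

If you must compare separate explants, co-load Fura Red and use the ratio, or switch to Fura-2 if you have UV excitation. Check blockers for their own fluorescence, particularly amiloride and benzamil.

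Average 20 to 30 cells per utricle, but keep the animal as your n. Before starting, see where the scatter lies in your existing data. If the two ears agree well, pairing them will help, whereas disagreement points to dissection or loading. Then pilot three or four animals and size the series from the SD of their paired differences.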